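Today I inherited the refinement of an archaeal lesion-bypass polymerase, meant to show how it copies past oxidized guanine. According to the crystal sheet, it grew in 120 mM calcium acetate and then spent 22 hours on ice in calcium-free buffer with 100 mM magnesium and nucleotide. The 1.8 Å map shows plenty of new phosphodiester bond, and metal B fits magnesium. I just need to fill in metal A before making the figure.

My instinct says magnesium, but what supports that? The bond could have formed anytime during the soak, and B can swap while A keeps its original calcium. A might still be around three-quarters calcium, although that figure has slim support and may not carry over to this enzyme.

I'll start A at 0.7 calcium and 0.3 magnesium, cap the sum at one, and keep B-factors near the ligands'. I'll refine it independently of B and product, then reverse the starting values. Finally, I'll look for an anomalous calcium peak, using phosphorus as my control.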